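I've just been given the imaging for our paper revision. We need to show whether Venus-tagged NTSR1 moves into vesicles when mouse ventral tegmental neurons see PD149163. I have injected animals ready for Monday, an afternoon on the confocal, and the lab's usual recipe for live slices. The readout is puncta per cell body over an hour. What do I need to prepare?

I need receptors still on the surface when I start. Slicing probably spills neurotensin, so our usual recovery could use up part of my response beforehand. I'll put 1 μM SR48692 in the recovery and holding baths, then go drug-free only on the rig, take a baseline, and add 10 μM PD149163. Carryover makes me hesitate, but the antagonist is reversible and that much agonist still works. I just won't claim potency or onset kinetics. Since evidence for the improvement is only qualitative, I'll recover a few slices normally for comparison.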